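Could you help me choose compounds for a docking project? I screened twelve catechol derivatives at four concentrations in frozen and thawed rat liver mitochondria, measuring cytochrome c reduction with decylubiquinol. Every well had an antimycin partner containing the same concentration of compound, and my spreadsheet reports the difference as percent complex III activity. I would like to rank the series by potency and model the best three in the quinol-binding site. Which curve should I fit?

Before fitting anything, recover the paired well rates and find out which one each compound moved. Catechols can transfer electrons to cytochrome c, and this side reaction may run faster once the enzyme is blocked and stops competing for substrates. Even your matched partners could then overcorrect, and you would be choosing docking candidates for their redox chemistry.

For each compound, plot the total rate T, the antimycin rate B and S = T − B against concentration in the same absolute units. Calculate changes from each preparation's vehicle, with confidence intervals across preparations, and use ΔS = ΔT − ΔB to sort the series.

Compounds that lower T while B stays stable are your candidates for dose-response fitting. Those that raise B while T holds steady have not been shown to inhibit, so give them no IC50. If both rates move, or ΔT is too uncertain to judge, leave the compound unranked for now.

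Wherever B rises, test the compound without mitochondria against cytochrome c, quinol and both together. Check oxygen consumption before discarding it, because a side reaction can also hide real inhibition.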